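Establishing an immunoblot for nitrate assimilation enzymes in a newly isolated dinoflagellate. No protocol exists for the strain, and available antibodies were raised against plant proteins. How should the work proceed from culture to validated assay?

Start by testing whether the plant antibodies recognise the right proteins, using one large batch of cells grown under contrasting nitrogen conditions.

1. Compare each immunogen with transcripts from the strain or its relatives, and favour conserved regions. Expect nitrate reductase near 100 kDa and nitrite reductase near 60 to 70 kDa.
2. Grow triplicate cultures on nitrate (about 880 µM) and ammonium (50 to 100 µM, replenished, as more can be toxic). Harvest in exponential phase at a fixed time in the light period, and snap-freeze. Symbiodiniaceae growing steadily on nitrate can show little or no nitrate reductase. Your isolate may differ, so check by also giving some cells four days without nitrogen, then 500 µM nitrate for three and six hours in the light to induce it.
3. Bead beat cold with protease inhibitors, confirm breakage microscopically, and heat promptly in SDS buffer. Use TCA/acetone precipitation if salt or pigment smears the lanes.
4. Run 10 to 40 µg beside nitrate-induced Arabidopsis extract, wet transfer, and record a total protein stain.
5. Titrate primaries from 1:500 to 1:5,000 overnight at 4 °C, including a secondary-only strip.
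6. Look for the expected size and nitrogen response, remembering that ammonium repression may be incomplete. Support the identification with enzyme activity and a second antibody or mass spectrometry.
7. Establish the linear range and repeatability between days, normalising to total protein with a pooled reference on every gel.

If only the plant control reacts despite induction and measurable activity in the isolate, commission a peptide antibody or move to targeted mass spectrometry.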